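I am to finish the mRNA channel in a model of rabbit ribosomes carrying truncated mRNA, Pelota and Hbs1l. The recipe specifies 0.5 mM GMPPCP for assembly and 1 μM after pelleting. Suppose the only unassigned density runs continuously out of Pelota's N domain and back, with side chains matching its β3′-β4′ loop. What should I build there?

A rushed assignment in this channel could label a reagent as protein. There are anecdotal signs that assembly in 0.5 mM GMPPCP can leave nucleotide-like density at the latch even after dilution, which is why a compact, isolated blob would deserve a trial fit of GMPPCP.

My density, though, joins Pelota at both ends and has the right side chains for a loop known to enter the channel. A free nucleotide would explain neither feature. I will build the β3′-β4′ loop and refine it as usual.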